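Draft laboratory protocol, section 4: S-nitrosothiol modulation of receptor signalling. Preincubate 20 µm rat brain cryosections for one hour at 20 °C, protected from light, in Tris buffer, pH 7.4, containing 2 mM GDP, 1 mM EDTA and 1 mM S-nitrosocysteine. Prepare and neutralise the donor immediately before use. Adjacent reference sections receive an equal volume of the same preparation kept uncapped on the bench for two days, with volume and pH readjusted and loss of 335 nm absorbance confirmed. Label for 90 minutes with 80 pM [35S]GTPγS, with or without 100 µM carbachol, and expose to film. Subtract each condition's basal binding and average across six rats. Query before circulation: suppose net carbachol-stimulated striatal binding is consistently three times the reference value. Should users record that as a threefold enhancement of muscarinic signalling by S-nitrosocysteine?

Your ratio has two halves, so I want to know what could move each. Tris and EDTA are common to both, and although EDTA binds the copper that decomposes the donor, that helps preserve the intended exposure. GDP suppresses basal binding and influences the size of the response, but it is matched too. Acid from the preparation is dealt with by neutralisation. Carbachol also activates nicotinic receptors, but those are ion channels and should contribute little to GTPγS binding. The donor could shift basal binding, including that driven by endogenous adenosine, and your separate subtractions handle that to a first approximation.

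That leaves the aged preparation. Losing the 335 nm absorbance shows that the S-nitrosothiol has gone, but not that what remains is inert. Two days in air should leave mainly cystine, nitrite and nitrate. The anions are unlikely to do much at pH 7.4. Cystine, however, could reach 0.5 mM if it stays dissolved, and it can exchange with protein thiols. Muscarinic signalling through Gi and Go is sensitive to thiol modification, and your sections spend an hour in this mixture with no reductant listed.

So the reference could itself be inhibited. If untreated sections gave 3 units, fresh donor 3 and aged donor 1, you would see your result with no enhancement at all. Six rats would reproduce that bias faithfully. Real potentiation is entirely plausible, and I am not predicting inhibition, but these two conditions cannot distinguish them.

I am confident that the draft should not authorise that wording yet. Add adjacent sections preincubated in buffer without either preparation, with and without carbachol, and include radioactive standards on the film, since saturation can distort a ratio. Have users record “threefold relative to decomposed donor”, and call it threefold enhancement only if the calibrated response is also about three times the buffer value.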